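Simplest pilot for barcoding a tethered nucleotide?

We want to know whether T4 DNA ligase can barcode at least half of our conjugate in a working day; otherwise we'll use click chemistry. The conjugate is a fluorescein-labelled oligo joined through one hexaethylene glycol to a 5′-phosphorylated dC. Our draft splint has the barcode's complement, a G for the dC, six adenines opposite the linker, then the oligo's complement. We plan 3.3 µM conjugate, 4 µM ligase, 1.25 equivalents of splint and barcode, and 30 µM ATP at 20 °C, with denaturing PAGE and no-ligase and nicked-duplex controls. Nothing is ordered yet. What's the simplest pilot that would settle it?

The ligase would be sealing a nick with just one base pair on the phosphate side, so the pilot has to make a poor yield interpretable. ATP is my first concern, because it also recharges free enzyme, which then cannot seal any adenylated conjugate that escaped. Your 30 µM already limits that while leaving about ninefold excess over substrate, so I wouldn't titrate it yet. With ligase above conjugate, slow turnover shouldn't be limiting either.

The enzyme brings storage glycerol and salt with it, which could matter at 4 µM, but a concentrated stock keeps both modest, and your nicked duplex will expose serious inhibition. Fluorescein can be quenched by nearby bases, though denaturing PAGE largely removes that difference between substrate and product.

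The six adenines are harder to dismiss. They make room for the linker, but they also determine where the downstream duplex sits. The ligase normally grips duplex on both sides of the nick, and your design puts a floppy chain and unpaired bases across much of that contact surface. Six nucleotides roughly match fully extended hexaethylene glycol, yet the linker can coil or loop out. A shorter gap could hold the dC nearer its G and bring real duplex within the enzyme's reach, although too short a gap might crowd the site. I can't predict the optimum, and failure with one splint could send you to click chemistry unnecessarily.

I'd order four splints, with zero, two, four and six adenines, and run them side by side under your stated conditions with both controls. Sample at one and eight hours, and measure ligated product as a fraction of total lane fluorescence, counting any slightly shifted adenylated band as unligated. If any splint reaches half, use it. If none does and the nicked duplex seals, switch to click. I'm unsure the ligation will succeed, but fairly confident that this one afternoon of gel work will support the decision.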